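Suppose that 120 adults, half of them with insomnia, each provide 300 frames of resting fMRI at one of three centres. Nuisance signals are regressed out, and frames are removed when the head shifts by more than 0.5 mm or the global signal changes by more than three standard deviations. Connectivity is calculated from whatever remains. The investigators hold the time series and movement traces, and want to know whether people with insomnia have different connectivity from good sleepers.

Let a participant have T frames, of which K survive. The quality measures are the scrubbed count S = T − K, the retained proportion P = K/T, and mean displacement M = (sum of retained displacements)/K.

Every term in M is at most 0.5 mm, and M does not record how many terms were dropped. People keeping 290 and 170 frames can thus have identical M.

Their connectivity need not be equally good. Sampling error grows roughly as 1/√K. Also, artefact can linger beside removed frames. If two unit-variance signals with correlation ρ share an independent artefact of variance v, their measured correlation is approximately (ρ + v)/(1 + v). When v rises with the number of disturbances, connectivity depends on S even at constant M. A test of M alone can therefore pass, and we must test S and P too. Here T is fixed, so those two tests are equivalent.

To do so, take all connections among 1,000 fixed random grey matter voxels and correlate each with M, S and P across participants. Work within centres to avoid confounding by site. Call the density of correlations for one measure f. Repeatedly permuting that measure across participants breaks any dependence and gives a null density g. Then

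overlap = ∫ min(f(r), g(r)) dr.

Aim for overlap above 0.95 for every measure.

If one fails, reconsider denoising and check that each person's connectivity distribution peaks near zero with a slightly positive mean. Exclude corrupted images, unfixable normalisation failures, and cases with P < Q1 − 3 × IQR or M > Q3 + 3 × IQR, using the sample's quartiles and interquartile range. Recompute all overlaps. If a failure persists, consider removing the lowest-P participants one by one until all pass, but change the denoising if many must go.

Complete this before testing insomnia, and report overlaps before and after exclusion. The cutoff is conventional and lightly tested, and exclusions chosen to meet it flatter the final score. Passing speaks only to widespread linear dependence on these measures.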